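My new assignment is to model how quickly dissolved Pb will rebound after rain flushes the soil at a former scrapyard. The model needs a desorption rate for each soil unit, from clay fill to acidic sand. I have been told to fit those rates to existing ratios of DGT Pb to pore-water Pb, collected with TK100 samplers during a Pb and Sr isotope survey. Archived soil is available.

These ratios arise as the resin collects cations and sends protons back toward the soil, probably dislodging extra Pb. They can end up around three to ten times the Chelex equivalent, particularly where buffering is weak. Fitting them would make my predicted rebound too fast, and unevenly so, which rules out one scaling factor. I will deploy Chelex on the archived soils, remeasure pore water and fit the rates to the new R = cDGT/csolution. The TK100 data can supply Sr and isotope ratios, but only a ceiling on Pb resupply.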